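Groups that diverge after a stimulus may converge again before anyone measures them.

Two T cell receptors can differ tenfold in sensitivity yet produce equal amounts of the activation marker CD69 overnight. The marker levels off, allowing the weaker response to catch up. A reading at four hours separates them.

Likewise, the bacteria in antibiotic-treated aquarium water differ from controls as dosing ends, but may be indistinguishable a week later, perhaps owing to water exchange. In neither case does the final resemblance reveal the history.

**Exercise**

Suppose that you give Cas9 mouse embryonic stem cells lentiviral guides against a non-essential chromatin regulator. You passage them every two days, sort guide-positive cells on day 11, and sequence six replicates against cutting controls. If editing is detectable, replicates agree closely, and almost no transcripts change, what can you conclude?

**Solution**

The design has one endpoint and no view of the path to it. Editing is the stimulus, and day 11 is the overnight reading. Repeated passage, rather like water exchange, might replace the affected cells, or those cells might compensate. Calling the regulator unimportant could therefore discard many real targets.

You can conclude only that the pools are similar on day 11. Sorted progenitor pools can display a large response on days 3–5 that is gone by about day 7, for reasons still uncertain. Evidence across labs is mixed, and stem cells need their own check. Repeat with harvests on days 3, 4 and 5, each with controls and a frameshift measurement. If a response was missed, it should appear consistently across guides and consecutive days.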